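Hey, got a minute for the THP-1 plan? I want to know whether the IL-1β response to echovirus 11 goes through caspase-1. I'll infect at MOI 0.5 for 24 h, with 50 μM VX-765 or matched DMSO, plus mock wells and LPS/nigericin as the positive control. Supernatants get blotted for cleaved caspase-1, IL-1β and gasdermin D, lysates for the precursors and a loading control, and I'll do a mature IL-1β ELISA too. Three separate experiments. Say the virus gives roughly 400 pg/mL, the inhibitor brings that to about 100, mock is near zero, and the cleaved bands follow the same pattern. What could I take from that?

The comparison that matters is infected cells with and without VX-765, and your matched DMSO takes care of the solvent. What else might differ? The drug could reduce infection or harm the cells, leaving less stimulus or less pro-IL-1β. That would have to be a large effect to explain a 75% drop, and VX-765 is generally well tolerated at this dose, with no obvious reason to block an enterovirus. Your lysate blots should also expose a major loss of cells or precursor.

Viral lysis could spill pro-IL-1β into the medium, and any ELISA cross-reactivity wouldn't cancel against intact mock cells. But you're measuring the mature form and seeing the cleaved band change alongside it, so leakage is a poor explanation. At 50 μM the inhibitor can also hit related caspases, notably caspase-4, but that processes IL-1β poorly, and the cleaved caspase-1 points to the usual enzyme.

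Provided the precursors hold up and LPS/nigericin behaves, you can conclude that echovirus 11 activates caspase-1 and that most of the mature IL-1β release, roughly three-quarters here, depends on its activity, with accompanying gasdermin D cleavage. The remaining 100 pg/mL could simply reflect incomplete inhibition, so it doesn't establish a second pathway. Identifying the upstream sensor would be a separate experiment.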